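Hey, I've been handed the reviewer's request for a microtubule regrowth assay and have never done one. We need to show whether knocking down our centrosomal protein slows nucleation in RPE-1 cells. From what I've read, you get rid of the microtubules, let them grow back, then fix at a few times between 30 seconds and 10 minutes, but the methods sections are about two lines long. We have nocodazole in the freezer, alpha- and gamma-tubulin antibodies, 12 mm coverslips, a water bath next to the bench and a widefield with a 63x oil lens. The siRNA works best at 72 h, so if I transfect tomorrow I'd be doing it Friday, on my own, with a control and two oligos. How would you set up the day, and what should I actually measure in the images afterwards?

I'd depolymerize on ice, because rewarming gives a sharper start than nocodazole washout. Practice on untransfected cells before Friday. If microtubules survive the cold, use 10 µM nocodazole for 1 to 2 hours, then wash five times with ice-cold medium before rewarming.

Aim for 70% confluence, with duplicate coverslips for 0, 30, 60, 120 and 300 seconds, plus unchilled controls and spare wells to confirm knockdown. On Friday, put the plates in ice water for an hour in medium with 20 mM HEPES. Move each coverslip into a dish of medium in the 37°C bath, then straight into methanol at -20°C for 5 to 10 minutes. Do short time points one coverslip at a time, alternating conditions. Rehydrate in PBS, block in 3% BSA and stain for both tubulins.

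Take z-stacks of about 50 interphase cells per condition and time, with identical, unsaturated exposures. Measure background-subtracted alpha-tubulin intensity within 2 µm of the centrosome, and count microtubules per aster where you can resolve them. The 30 and 60 second points best reflect nucleation, since later ones also depend on growth and anchoring. Time zero should show only centriole dots.

Measure centrosomal gamma-tubulin too, as a drop would suggest a recruitment defect. For the reviewer, show both oligos across three independent transfections, with statistics on the experiment means.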